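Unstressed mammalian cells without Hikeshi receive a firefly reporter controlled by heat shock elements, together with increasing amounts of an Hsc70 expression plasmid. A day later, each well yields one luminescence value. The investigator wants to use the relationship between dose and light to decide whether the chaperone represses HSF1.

Give Hsc70 a classical nuclear localization signal, for the following reason. Active luciferase E forms at rate s and has lifetime τ, so dE/dt = s − E/τ. At steady state, light is proportional to sτ. Lowering s requires reaching nuclear HSF1, which overexpression without Hikeshi does not ensure. Raising τ requires only reaching cytoplasmic luciferase, an Hsc70 client. Untargeted chaperone can therefore increase light, whereas the added signal opens importin-α/β transport and lets s fall. The lifetime explanation is unconfirmed, so check transcription separately by qPCR of HSF1 targets.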